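Mass spectrometry is used to find where the small protein ubiquitin is attached to other proteins. Its link to cysteine is often thought too fragile for the preparation. Yet with abundant material and no reducing agent, enough survives boiling, electrophoresis and digestion to identify the site. Detection requires only a remnant, so a treatment can do real damage and still leave the answer readable.

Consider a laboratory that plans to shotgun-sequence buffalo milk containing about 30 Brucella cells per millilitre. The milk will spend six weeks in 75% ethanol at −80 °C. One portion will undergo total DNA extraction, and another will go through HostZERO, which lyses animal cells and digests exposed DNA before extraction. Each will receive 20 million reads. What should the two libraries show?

Here too, a rough treatment precedes a measurement that needs only some of its target. Ethanol corresponds to boiling, and bacterial DNA that escapes digestion to the surviving link. Predicting an empty library from the second portion would underestimate what remains, and favour a total extract in which host reads, typically above 95%, can hide the organism. The analogy is incomplete, because these bacteria are scarce. Their persistence is a particular, unexplained fact, known for one species and one kit.

Ethanol storage does not rule out host depletion. Expect the depleted portion to give little DNA but a larger target share, perhaps a few hundred reads in all, while the total extract may show nothing convincing. Begin with depletion, pelleting 4 mL at 16,000 × g, removing the supernatant thoroughly and resuspending in 200 µL of PBS. Confirm hits with BLAST and compare them with unspiked milk. Sequence a blank for each kit before accepting any gain in Pseudomonadaceae, whose DNA can come from the reagents.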